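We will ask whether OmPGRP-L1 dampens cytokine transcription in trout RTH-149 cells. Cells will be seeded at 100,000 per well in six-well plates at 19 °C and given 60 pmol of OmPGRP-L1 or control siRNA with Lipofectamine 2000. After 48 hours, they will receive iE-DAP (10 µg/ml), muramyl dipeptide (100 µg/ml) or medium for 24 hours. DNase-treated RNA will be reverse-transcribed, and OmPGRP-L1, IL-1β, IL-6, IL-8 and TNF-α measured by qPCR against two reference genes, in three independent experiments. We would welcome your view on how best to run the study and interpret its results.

Your transfection method was developed for mammalian cells at 37 °C and relies on endocytosis and working RNA interference. Trout cells have both, although delivery and protein turnover may be slower at 19 °C. Your dose, roughly 30 nM in 2 ml, is reasonable, and slow division should help knockdown persist. Poor depletion would chiefly make a negative result uninformative, and your qPCR will reveal it at the transcript level.

The lipid or duplex could also alter OmPGRP-L1 or cytokine expression. However, your control siRNA shares both exposures, so sequence-independent effects should largely cancel. They would need to nearly saturate the cytokine response to spoil the comparison, which is unlikely with short duplexes at this dose.

I would run the study as planned, confirming knockdown, ideally around 70% or better, at stimulation and harvest. Check that both ligands induce cytokines in control cells, then compare the two siRNAs within each treatment. Higher cytokine transcripts after knockdown would support a dampening role. A rise in medium alone suggests basal restraint, while a larger ligand response suggests restraint of NOD-type signalling. Confirm any effect with a second siRNA, and describe it as regulation of mRNA abundance, since qPCR doesn't separate transcription from stability.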